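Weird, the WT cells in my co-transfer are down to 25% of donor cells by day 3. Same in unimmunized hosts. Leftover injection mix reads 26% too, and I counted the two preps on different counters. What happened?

Your mix was almost certainly about 1:3 when it went in, most likely because the two counters disagree. The leftover reads 26% and the mice read 25%, with or without immunization, so there's no sign that the WT cells were selectively lost in vivo.

A threefold gap is large for calibration alone, so check whether one count used a different dilution factor, or reported total rather than live cells. Size gates matter too, since one counter may include red cells and debris or miss small lymphocytes. Either the WT prep was overcounted or its partner was undercounted. Run one suspension on both machines and a hemocytometer to find out. If they agree, look at your volume calculations and the purity of each prep, because equal total counts won't give equal numbers of donor cells if one enrichment was poorer.

The experiment is still usable. Divide each mouse's ratio of test to WT cells by the measured input ratio. Here that's 75/25 divided by 74/26, or about 1.05, so neither population has an appreciable advantage at day 3. A later difference is still possible, so carry on with any remaining mice using 26% as the baseline. Division profiles and phenotypes remain comparable too, provided you collect enough WT events, ideally at least several hundred per sample.

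Next time, count both preps on the same instrument and correct for viability and purity. Then stain a little of the mix, check it by flow and adjust before injecting. Keep saving the leftovers, since that's what made this run interpretable.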